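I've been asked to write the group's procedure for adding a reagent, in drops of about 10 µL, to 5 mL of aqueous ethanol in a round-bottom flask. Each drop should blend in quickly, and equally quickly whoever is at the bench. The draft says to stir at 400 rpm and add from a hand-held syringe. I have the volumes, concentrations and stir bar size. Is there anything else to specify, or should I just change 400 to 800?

A hand-held syringe leaves the length of the fall up to the operator, and that is too large an effect to leave open. In 5 mL of 70% ethanol at 400–800 rpm, a drop released from 3.5 cm mixes roughly five to eight times faster than one delivered at the surface. Changing 400 to 800 buys about three- to fivefold. Someone could follow my faster setting, lower their hand, and lose the whole improvement.

So the procedure needs a clamp and a distance measured from the liquid surface. It must give the speed alongside, since at 200 rpm the 3.5 cm fall gains nothing.

To choose the pair, I'll film a drop of base turning acidified indicator yellow in our flask. I'll time four additions at the surface and four from 3.5 cm, all at 400 rpm. If the raised tip wins by more than the spread among repeats, and our product is still acceptable, I'll adopt it. Otherwise I'll repeat at 800 rpm, and rely on stirring if height makes no difference there either. Then I'll write height and speed on the same line of the procedure.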